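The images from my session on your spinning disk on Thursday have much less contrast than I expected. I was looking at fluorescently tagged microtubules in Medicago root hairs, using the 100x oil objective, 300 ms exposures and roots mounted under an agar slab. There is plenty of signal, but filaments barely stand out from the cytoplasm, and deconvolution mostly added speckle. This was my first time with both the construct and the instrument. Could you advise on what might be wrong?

The likeliest cause is excess free reporter, given your bright cytoplasm. I'd check these in order:

1. Compare dim and bright hairs at similar depth. If dim ones show clearer filaments, choose weaker expressers or a weaker promoter.

2. Try hairs touching the coverslip and clear of the root, since oil objectives lose contrast with depth and the root adds haze. If that helps, mount with less liquid on a No. 1.5 coverslip, or use water immersion.

3. Try 50 to 100 ms exposures to reduce motion blur and any saturation.

Focus on the cortex of the shank, as growing tips normally look diffuse, and skip deconvolution until raw images show filaments. If nothing helps, send us a raw stack and we can check the instrument with a reference sample.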